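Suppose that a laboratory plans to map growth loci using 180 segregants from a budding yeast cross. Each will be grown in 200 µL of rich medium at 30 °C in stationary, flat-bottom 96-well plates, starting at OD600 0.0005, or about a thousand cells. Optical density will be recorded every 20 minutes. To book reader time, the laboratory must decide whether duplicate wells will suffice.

Replication must match the noise of the measurement, and this measurement covers only part of an unstirred deposit. Where a deposit is discontinuous, its arrangement adds noise that no count of starting particles captures.

A thousand settled yeast cells produce separate microcolonies, which the beam intercepts by chance. Booking duplicates on the strength of a 3% counting error would therefore overstate the precision, and weak loci could be missed.

The inoculum must be settled before the schedule, since close agreement requires a continuous lawn. Take OD600 0.01 in 200 µL as the starting point, and test both parents at several densities around it, with at least four wells each. After a day, select the lowest density giving uniform floors and overlapping curves. Use the spread measured at that density to calculate the replication, and book duplicates only if they can resolve the smallest growth difference of interest.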